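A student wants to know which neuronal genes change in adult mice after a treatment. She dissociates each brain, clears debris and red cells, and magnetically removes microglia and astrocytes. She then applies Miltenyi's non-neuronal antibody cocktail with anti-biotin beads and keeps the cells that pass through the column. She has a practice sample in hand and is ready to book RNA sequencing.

**1. Can she assume that her tube contains only neurons?**

No, because anything poorly labeled passes through. The cocktail can achieve at least 90% purity, but it can also leave endothelial cells or oligodendrocytes, whose varying numbers can imitate a treatment effect. Laboratories get mixed results, so she should first run RT-qPCR for neurons (Map2, Tubb3), endothelium (Pecam1, Cldn5), oligodendrocytes (Olig2), other glia (Aif1, Gfap) and pericytes (Kcnj8, Rgs5).

**2. What should she change if unwanted cells remain?**

For endothelium, she should add about 10 µL of CD31 MicroBeads with the 20 µL of anti-biotin beads, then incubate for 12 minutes at 2–8°C. The evidence is thin, so she should confirm on a split sample that Ct(Cldn5) − Ct(Map2) rises. For oligodendrocytes, she should try anti-O4 depletion before the cocktail.

**3. Will she have enough RNA?**

She must measure it, since recovery ranges from tens of thousands of cells to hundreds of thousands or more. Below roughly 100 ng, she should use one low-input library method for all compared samples.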